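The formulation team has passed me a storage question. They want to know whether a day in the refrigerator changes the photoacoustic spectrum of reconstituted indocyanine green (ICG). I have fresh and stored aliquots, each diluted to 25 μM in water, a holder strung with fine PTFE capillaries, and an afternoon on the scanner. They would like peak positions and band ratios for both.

Those are exactly the two quantities my capillaries could alter. PTFE takes up aqueous ICG, which then appears to aggregate, so even fresh dye could read some 20 nm red with its bands closer in height. A direct comparison might tell me mostly about two wall coatings. I cannot assume the effect cancels, as its size is known only for narrow conditions.

I will begin with cuvette spectra of both aliquots and of copper and nickel sulfate matched to their peak absorbance. Those four and water will go into identical capillaries for one evenly illuminated scan.

The cross-sections come before any numbers. If the salts fill their bores while ICG outlines its wall, I have adsorption. If everything is outlined, I will examine bandwidth and reconstruction.

I will then multiply each whole-capillary, background-subtracted signal by copper's absorbance-to-signal ratio at that wavelength. Nickel agreeing with its cuvette curve will show that the calibration works.

If nickel agrees but fresh ICG is ringed and shifted, I will test other tubing. I will report on storage only once both aliquots give filled discs and match their own cuvette spectra.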